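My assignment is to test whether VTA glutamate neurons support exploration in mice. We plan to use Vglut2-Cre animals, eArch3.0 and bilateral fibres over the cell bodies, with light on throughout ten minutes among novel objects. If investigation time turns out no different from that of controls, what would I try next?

The design takes unbroken treatment to mean unbroken suppression, yet systems under constant pressure often drift back toward baseline. Fish larvae bathed for days in a kinase inhibitor can restore the target's phosphorylation, possibly by feedback. My equivalent would be spikes returning under the light, giving a null that I'd mistake for evidence against these neurons.

In neighbouring GABA cells, eArch3.0's effect can dwindle within a minute, while eNpHR3.0's can survive 30 minutes. With no known cause and conflicting reports, I can only suspect this in glutamate cells. So I'd record Arch animals through ten illuminated minutes, and pilot eNpHR3.0 beside them at about 10 mW. I'd use fine bins for the first minute and behaviour-matched light-off baselines. If Arch fades and halorhodopsin holds, I'd repeat the task with halorhodopsin.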